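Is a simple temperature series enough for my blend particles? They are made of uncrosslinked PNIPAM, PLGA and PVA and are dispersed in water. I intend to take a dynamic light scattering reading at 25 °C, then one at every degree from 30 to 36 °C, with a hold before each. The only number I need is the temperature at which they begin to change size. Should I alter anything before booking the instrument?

Your programme suits your question.

Steps cause trouble with these particles when you want to know how much they shrink. Pausing around the transition lowers the heating rate, and uncrosslinked PNIPAM blends in water finish larger after slow heating than after a direct jump to the same temperature. In magnetite-loaded blends, a very slow ramp can conceal nearly the whole reduction. Someone who needed that figure should heat straight from 25 to 60 °C and report the rate.

You need only the temperature where the change begins. Two readings at 25 and 60 °C cannot show that, since they would look alike wherever in between the change started. You need closely spaced readings, taken as follows.

1. Load the aqueous dispersion and note its concentration. Keep that concentration for any repeats.
2. Record the size distribution at 25 °C as your cold baseline.
3. Go to 30 °C, hold and measure. Continue in 1 °C steps to 36 °C, which brackets PNIPAM's collapse near 32 °C. Write down the hold time you use.
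4. Plot diameter against temperature, using either volume or intensity weighting throughout. Say which, because free chains gather into globules on heating and can send the two in opposite directions.
5. Find the first temperature at which the size clearly departs from the baseline. The change begins between that reading and the one before it.
6. Cool to 25 °C and confirm that the original distribution returns.
7. Report the onset together with the medium, concentration, step size and hold time.

The diameters at the warm end of your plot belong to this particular heating programme, but your answer comes from where the curve turns. Book the instrument and run the series as you planned it.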